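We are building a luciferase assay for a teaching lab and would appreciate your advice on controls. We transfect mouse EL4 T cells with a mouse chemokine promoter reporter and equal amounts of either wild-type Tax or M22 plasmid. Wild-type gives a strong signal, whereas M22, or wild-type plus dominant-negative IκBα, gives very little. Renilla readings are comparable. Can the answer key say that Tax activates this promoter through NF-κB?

Tax protein can decay faster in T cells lacking NF-κB activity, so both controls may simply contain less Tax despite equal DNA and Renilla. Published results are mixed and may not extend to mouse cells, so check yours.

1. Quantify Tax in the assayed lysates on an unsaturated blot.
2. If it is reduced, lower the wild-type dose in unblocked cells, topping up with empty vector, until protein levels match.
3. Claim an NF-κB role only if matched wild-type still clearly activates the reporter and your controls give substantially less.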